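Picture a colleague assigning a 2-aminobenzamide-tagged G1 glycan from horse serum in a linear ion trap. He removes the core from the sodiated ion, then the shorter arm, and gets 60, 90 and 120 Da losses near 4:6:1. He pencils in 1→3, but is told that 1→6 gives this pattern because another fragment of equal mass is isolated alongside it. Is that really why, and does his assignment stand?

That explanation is only a possibility. Equal-mass fragments can distort ratios, but the cause of this shift is unknown. The shift itself is established: 6-G1 yields around 4:6:1 when its 3-arm departs last. His assignment is unsupported, since 1→3 demands a 90 Da loss at least five times either competing loss.

He should remake the ion, cutting the arm before the core. If the ratio settles near 5:3.5:1, he should write 1→6. Failing that, he should leave it unassigned, check for overlapping fragments and run 6-G1 and 3-G1 standards.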